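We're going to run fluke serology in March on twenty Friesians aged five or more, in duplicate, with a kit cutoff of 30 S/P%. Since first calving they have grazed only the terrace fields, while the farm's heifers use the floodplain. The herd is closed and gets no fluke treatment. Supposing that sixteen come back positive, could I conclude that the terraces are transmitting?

That would mean reading a present condition as a recent event. The inference works when the condition clears quickly, but otherwise earlier exposures remain in the count. Your cows had the floodplain first, with no treatment afterwards, so you might condemn the terraces and aim control at the wrong age group.

Sixteen positives would show exposure at some time. Heifer infection can apparently hold many cows above the cutoff for years, probably through a few long-lived flukes, and the evidence is too thin to name a proportion that rules this out.

Look at the actual values alongside those of second-season heifers and first-lactation cows, and add coproantigen tests and egg counts. Moderate, declining antibody with little shedding suggests persistence, while consistently high antibody with strong faecal results suggests reinfection. Then retest your negative cows at housing. Their seroconversion would justify naming the terraces.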